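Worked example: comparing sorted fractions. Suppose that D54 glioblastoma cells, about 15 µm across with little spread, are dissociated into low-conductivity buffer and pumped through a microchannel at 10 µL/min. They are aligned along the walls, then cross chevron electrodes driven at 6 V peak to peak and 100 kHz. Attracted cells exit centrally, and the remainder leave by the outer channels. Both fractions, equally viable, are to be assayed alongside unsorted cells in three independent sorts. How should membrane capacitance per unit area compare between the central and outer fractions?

I'll start with what makes a cell follow the chevrons. At 100 kHz in low-conductivity buffer, the membrane still influences how the cell polarizes. The crossover from repulsion to attraction occurs at a frequency proportional to buffer conductivity divided by the product of radius and specific membrane capacitance. A cell with more capacitance per unit area crosses over earlier and is more strongly attracted at a given frequency on the rising part of the response. It is therefore more likely to be held against the flow and guided to the centre.

Could I really be sorting by size? Dielectrophoretic force scales with radius cubed and drag roughly with radius, so deflection scales roughly with radius squared, with a little extra from the crossover shift. A diameter difference of 3%, about half a micrometre, would change it by roughly 6 to 8%. For comparison, assuming a buffer near 100 µS/cm, raising capacitance from 10 to 20 mF/m², a plausible range given differences in membrane folding, increases attraction by roughly 20%. The effect is larger in somewhat more conductive buffer, where the cells sit nearer crossover. Size would need to differ by around 10%, or 1.5 µm, between fractions to match that, which is hard to obtain from a population with little spread. Any residual size selection would dilute the capacitance enrichment, but would be unlikely to reverse it.

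Damaged, leaky cells could also end up in the outer channels because they are poorly attracted, but equal viability argues against that driving the split.

I expect the central fraction to have the higher membrane capacitance per unit area and the outer fraction the lower, with unsorted cells in between. The central cells should correspondingly show a lower crossover frequency. I'd use each fraction's measured diameter when converting to capacitance per area.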